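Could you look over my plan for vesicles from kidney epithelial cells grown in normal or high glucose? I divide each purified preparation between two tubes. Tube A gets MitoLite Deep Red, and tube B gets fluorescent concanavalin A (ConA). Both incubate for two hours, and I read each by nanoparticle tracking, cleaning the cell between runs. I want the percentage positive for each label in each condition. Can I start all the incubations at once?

Yes, start them together. Timing becomes a concern when MitoLite and ConA share a suspension, where co-incubation can nearly abolish MitoLite detection despite their different targets. That calls for adding MitoLite first and checking both channels against single stains. Your dyes are in different tubes, so each measurement already is a single stain, and staggering them would gain nothing.

Proceed in the ordinary way:

1. Use dye concentrations that avoid saturation and produce no particles in dye-only blanks.
2. Keep particle input, volume and incubation time equal across glucose conditions, and protect the tubes from light.
3. Dilute in PBS and record scatter and the appropriate fluorescence channel with fixed settings.
4. Divide each tube's fluorescent concentration by its own scatter concentration, then multiply by 100.
5. Check sizes and counts against unstained material for aggregation, and compare the percentages across independent preparations.

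This gives the two percentages you asked for, though not their overlap. Describe tube B's result as ConA-positive particles, because glycan binding alone does not establish that something is a vesicle.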